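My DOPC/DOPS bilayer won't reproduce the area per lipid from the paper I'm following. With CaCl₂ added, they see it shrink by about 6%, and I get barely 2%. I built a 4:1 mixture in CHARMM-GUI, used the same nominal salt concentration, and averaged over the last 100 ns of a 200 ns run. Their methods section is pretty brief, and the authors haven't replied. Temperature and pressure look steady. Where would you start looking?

I'd start with the calcium parameters. Current CHARMM-GUI files include NBFIX corrections that weaken calcium binding to phosphate and carboxylate oxygens. Older CHARMM, Berger and standard Amber setups generally bind it much more strongly and condense the bilayer more, so both results could be right for their models. Compare the paper's force field and date with the calcium entries in your parameter files. If they used scaled charges, either model could bind more with PS present, so you'd need to run both.

Next comes the meaning of concentration. A small box at a nominal concentration may contain only a handful of calcium ions, which PS quickly soaks up. If the authors added neutralizing calcium on top, or quoted the concentration left in solution, they had far more per lipid. Work out their calcium to lipid ratio from any ion counts or snapshots, and match that. Competing potassium or sodium also reduces binding.

The third candidate is equilibration. Calcium binding and the resulting condensation can take many hundreds of nanoseconds, and steady temperature and pressure say nothing about either. Finally, compare absolute areas, because a control containing NaCl may already be partly condensed, making your percentage smaller.

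The quickest way to separate these is to plot area per lipid and the number of calcium ions within about 0.325 nm of lipid oxygens, including the PS carboxylate, over the whole run, then check how much calcium remains in the water. If binding is still climbing, extend toward a microsecond. If it has leveled off and the water is nearly empty, add calcium. If it has leveled off with plenty free and exchanging, suspect the parameters, and rerun with theirs or with the calcium to lipid NBFIX terms removed as a diagnostic. Compare contact counts between those runs even if the density profiles look alike, since hydrated and bound ions can sit at the same depth.

Should the gap survive all that, report your value with three replicas and explicit ion counts, and validate against experimental NMR order parameters for PC/PS with calcium, relying on the PC headgroup because PS is modeled less well. I wouldn't tune toward 6%, since overbinding is a well-known problem in older models. Your smaller change may be the more realistic one, though NBFIX itself underbinds on pure PC.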